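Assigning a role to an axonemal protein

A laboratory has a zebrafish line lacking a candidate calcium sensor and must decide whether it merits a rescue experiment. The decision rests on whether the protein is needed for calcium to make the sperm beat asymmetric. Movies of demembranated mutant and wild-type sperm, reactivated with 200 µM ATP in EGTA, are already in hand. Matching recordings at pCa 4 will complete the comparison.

Such movies come from sperm stripped with detergent and restarted with added nucleotide, so the solution determines which cells can be measured. Raising ATP quickens the beat but restarts fewer sperm, particularly in calcium. At pCa 4, 150–200 µM can stop even wild-type zebrafish sperm, concealing any difference between genotypes. Movement in EGTA gives no warning.

Settle the concentration first. Hold ADP at 50 µM to reduce frequency variation, and test wild-type sperm at 50, 100, 150 and 200 µM ATP in both EGTA and pCa 4. Count beating cells separately from measuring frequency. Adopt the level giving the most steadily beating cells in calcium, probably near 50 µM, although evidence for the cutoff is limited to one buffer. Use it for both genotypes, repeating the EGTA movies if it changes.

For each flagellum, pool tangent angles from at least five frames spanning one cycle and fit θ(s) = κs + b, where s is arc length. Compare the calcium-induced rise in asymmetry, |κ|, between genotypes, reporting fractions beating alongside. A smaller rise in mutants supports attempting rescue.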